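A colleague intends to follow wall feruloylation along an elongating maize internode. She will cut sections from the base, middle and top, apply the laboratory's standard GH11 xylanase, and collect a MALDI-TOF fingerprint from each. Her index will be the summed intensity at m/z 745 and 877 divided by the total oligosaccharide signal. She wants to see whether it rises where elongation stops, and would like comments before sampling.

The main change I recommend is a parallel digest containing acetylxylan esterase. In young wheat grain, for one cultivar at any rate, xylanase alone gives strong acetylated oligomers and no distinguishable feruloylated peaks. With esterase added, weak peaks of the feruloylated masses are visible. Acetylated ions at 743 and 875 have M+2 isotopes at both masses in her index, so a gradient in acetylation could pass for one in ferulate. Maize may differ, and the following pilot will tell her.

First, cut adjacent 60 µm sections at all three heights. Prepare desalted xylanase at 4.6 U/mL, with and without Orpinomyces CE6 esterase. Spray 0.3 µL/mm² and incubate for 3 h at 40 °C in saturated humidity, treating these wheat conditions as a starting point.

Second, examine the xylanase-only average spectra for peaks repeating every 42 Da. Wherever they occur, raise the esterase dose on the partner sections until that pattern is gone.

Third, look again at 745 and 877. If they remain above noise, retain that dose. If they leave with the ladders, she should not call them ferulate, and should apply the esterase to mature wheat grain to learn whether it removes ferulate too.

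Fourth, average over each sampling zone. In young wheat these peaks amount to less than about a hundredth of the nonferuloylated signal, so finer mapping requires evidence that single pixels carry enough.

Moving to a better-resolving spectrometer would not replace the pilot. Nobody has settled whether the esterase merely exposes existing ions or brings them into being. She also needs the xylanase-only sections regardless, because the added enzyme wipes out the acetylation pattern.

I support sampling once the pilot is done. If any height shows ladders and the target peaks survive their removal, she should calculate her index from the combined digest at all three heights.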